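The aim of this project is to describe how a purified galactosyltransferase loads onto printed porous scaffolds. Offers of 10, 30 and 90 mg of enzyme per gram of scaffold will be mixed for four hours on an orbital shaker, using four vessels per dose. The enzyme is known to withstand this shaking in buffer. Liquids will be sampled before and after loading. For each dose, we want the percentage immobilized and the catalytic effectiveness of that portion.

Stability in buffer does not guarantee stability beside a moving scaffold, which can inactivate enzyme that is still dissolved. Equating lost activity with binding would exaggerate the percentage immobilized and understate effectiveness by the same factor. The error matters most when only a small fraction binds, as may happen at our highest dose. We will therefore define bound enzyme by mass throughout.

1. For each vessel, we will measure total protein and total activity in the offered solution and in the recovered liquid, including all rinses. Protein readings will be corrected with a blank of buffer mixed with scaffold for four hours.
2. We will verify purity on a gel and examine every vessel for precipitate. Contaminating proteins may bind differently from the enzyme, and precipitated protein would be scored as immobilized.
3. Each rinsed scaffold will be assayed for total activity at the same substrate concentrations, pH and temperature as the solutions.
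4. Bound mass will equal protein offered minus protein recovered. **The percentage immobilized will equal 100 × bound mass/protein offered.**
5. Expected activity will equal bound mass times the offered enzyme's units per milligram. **Effectiveness will equal scaffold activity/expected activity.**
6. Units per milligram will be compared between the offered and recovered liquids. A reduction beyond the variation among replicates will indicate that free enzyme was inactivated. Too few systems have been characterized to predict the extent in ours.
7. The fraction of activity lost from the liquid will be marked as apparent. Scaffold activity divided by lost activity will count as effectiveness only at doses where units per milligram hold constant.
8. If inactivation appears, we will repeat the affected dose at half the shaker speed. We will compare units per gram of scaffold before adopting that speed, since protecting the free enzyme may come at the cost of a less active catalyst.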